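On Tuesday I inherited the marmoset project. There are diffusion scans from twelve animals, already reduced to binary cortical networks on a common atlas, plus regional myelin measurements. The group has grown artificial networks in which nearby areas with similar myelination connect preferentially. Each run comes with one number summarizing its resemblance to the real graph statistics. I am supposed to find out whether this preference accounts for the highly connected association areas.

The question is about where hubs sit, so I need to know whether that number can tell me. It is max(KS), the worst cumulative-distribution mismatch among degree, clustering, betweenness and edge length. In human cortex, it punishes length-matched moves of short edges hardest, through clustering, while long-edge moves do more to relocate hubs. I could have an excellent fit with the association areas wired wrongly.

I cannot assume the human pattern holds in marmosets, particularly since the rewiring evidence is slim even in people. I will begin by degrading a real network, gradually trading each edge once for an unused pair about as far apart. I want three schedules, shortest first, longest first and shuffled, with about 30 repeats apiece. I will plot the mean of each KS component beside mean degree correlation. If the longest-first schedule erodes correlation while sparing the score, we have the same problem.

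Next comes the table that decides the project. Each candidate gets a degree rank correlation and, for each length band, the proportion of observed edges it finds and the proportion of its own edges that are false. The human boundaries of 30 and 90 mm are useless in a brain this small, so I will set ours from the observed lengths. I must keep the long band separate, or plentiful short edges will hide its failures.

Myelin also needs competitors. I will fit distance alone, then similarity between random maps smoothed over the cortex. An equally good score from those would undercut our interpretation.

For a target, I will pair up our animals at equal density on this atlas. The model should fall within their range for both score and degree correlation.

Finally, I will ask whether high-probability edges exist more often than their distance window's density predicts, shrinking the usual 10 mm windows. If distant pairs are at chance, I will propose a different rule.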